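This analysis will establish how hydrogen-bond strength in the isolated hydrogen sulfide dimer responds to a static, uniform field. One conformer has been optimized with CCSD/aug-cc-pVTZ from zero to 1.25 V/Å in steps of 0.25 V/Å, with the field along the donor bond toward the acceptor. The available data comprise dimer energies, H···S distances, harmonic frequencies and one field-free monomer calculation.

The only monomer reference lacks a field, so using it would count each molecule's field stabilization as binding. We will therefore optimize a dipole-aligned monomer at every step and report D(F) = 2E_monomer(F) − E_dimer(F), using extrapolated CCSD(T) energies.

The donor S–H shift, ν(F) − ν(0), will provide supporting evidence. Contact distances will remain descriptive because they can level off during strengthening. We expect the red shift to follow D qualitatively above approximately 0.5 V/Å. Around that field it may overstate strengthening, so D will decide any disagreement and define the onset.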